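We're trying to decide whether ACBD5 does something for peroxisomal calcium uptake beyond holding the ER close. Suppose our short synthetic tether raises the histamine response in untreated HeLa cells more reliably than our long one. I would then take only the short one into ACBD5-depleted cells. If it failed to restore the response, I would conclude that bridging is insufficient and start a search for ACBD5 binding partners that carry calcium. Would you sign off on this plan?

Take both tethers into both control and ACBD5-depleted cells before drawing that conclusion. In HeLa cells, a short tether can enhance the normal rise and give no detectable rescue, while a long one that enhances inconsistently can partly restore it. Better targeting or perinuclear position may explain this, or the short construct may simply be less abundant. Your pair could behave differently, but you risk discarding the one that works.

1. Transfect control or ACBD5 siRNA 72 hours before imaging. Add the sensor with the short tether, long tether or a non-bridging control 48 hours later. This makes six conditions, and you should expect a lower calcium baseline.
2. On the imaging day, examine each variant against a peroxisome marker in sensor-expressing cells of similar total tether brightness. Qualitative observations show that linkers can change both targeting and where peroxisomes sit. A failure tells you little about bridging if the construct scarcely reaches the organelle.
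3. If localization differs, try matching cells on peroxisomal tether signal and position. Redesign the constructs if there is hardly any overlap.
4. Release ER calcium with 100 µM histamine in calcium-free buffer, then supply 1 mM calcium for plasma membrane entry. Use the first rise to judge rescue, as the second can persist after depletion.
5. Present the baseline and the two rises separately. Run a cytosolic sensor as well, because tethers can lower resting calcium in both compartments.
6. Fit tether, depletion and their interaction across independent transfections. A significant effect in control cells beside a non-significant one in depleted cells does not establish a difference.

If either tether rescues, conclude that a synthetic bridge can supply at least part of ACBD5's contribution. If neither does, an additional role remains possible, but confirm by electron microscopy that your constructs restore contacts before committing to the partner search.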